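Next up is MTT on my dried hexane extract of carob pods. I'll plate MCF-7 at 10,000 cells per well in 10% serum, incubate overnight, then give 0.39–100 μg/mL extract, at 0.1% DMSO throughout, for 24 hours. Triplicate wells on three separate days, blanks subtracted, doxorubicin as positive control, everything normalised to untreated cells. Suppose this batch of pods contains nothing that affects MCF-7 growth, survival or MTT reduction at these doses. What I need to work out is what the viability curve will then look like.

The curve will be essentially flat at about 100% viability from 0.39 to 100 μg/mL. Points will scatter by roughly 5 to 10%, some landing above 100%, with no reproducible dose trend across the three days.

MTT signal reflects the number of cells and their ability to reduce the dye to formazan. If the extract changes neither, treated wells will make as much formazan as untreated wells, and the blank-subtracted ratio will be about one at every dose.

Since I'm normalising to untreated cells, could the DMSO make the extract look toxic? It would have to suppress MCF-7 measurably at 0.1% within 24 hours. These cells ordinarily tolerate that well in 10% serum, and appreciable toxicity generally needs something nearer 1% or above. The DMSO concentration is also the same at every dose, so even a slight effect would move the whole line by a few percent at most. It could not produce a downward slope.

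Doxorubicin, at an adequate dose, should reduce the signal clearly, although killing may be incomplete at 24 hours. That will confirm that the assay could have detected a response to the extract.

There will be no sigmoid to fit. I'll plot the mean and spread of the three daily averages and report no detectable loss of viability at 24 hours, with the IC50 not reached at 100 μg/mL.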